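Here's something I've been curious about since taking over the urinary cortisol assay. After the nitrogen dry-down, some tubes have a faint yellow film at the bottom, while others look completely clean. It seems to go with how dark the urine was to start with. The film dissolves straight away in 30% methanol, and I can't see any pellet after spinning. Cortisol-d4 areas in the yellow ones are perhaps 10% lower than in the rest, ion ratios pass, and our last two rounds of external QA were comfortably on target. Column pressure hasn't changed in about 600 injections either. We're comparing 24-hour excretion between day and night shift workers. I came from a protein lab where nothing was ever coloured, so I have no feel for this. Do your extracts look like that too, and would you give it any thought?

A faint yellow film is entirely normal for urine extracts, and I wouldn't change anything. It's a little urinary pigment, such as urobilin, that comes through the extraction along with the steroids. Darker urine is usually more concentrated, so it leaves more colour, and it takes very little to be visible once dried into the bottom of a tube.

Your own observations cover the ways it could matter. The film dissolves immediately and leaves no pellet, so it's unlikely to be trapping cortisol, and 600 injections at steady pressure show that it isn't clogging the column. The 10% drop in cortisol-d4 is probably mild ion suppression or slightly lower recovery. With the d4 added before extraction, cortisol is affected to much the same degree, so the ratio you quantify from holds. Your passing ion ratios and external QA support that. Even if one shift group tends to produce more concentrated urine, the pigment shouldn't bias the comparison.

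Just keep glancing at the d4 areas in your usual batch review. If an unusually dark sample ever falls below about half the typical area or fails its ion ratio, dilute the urine twofold and extract it again.

For day versus night workers, complete 24-hour collections matter far more than extract colour. Record start and finish times, total volume and any missed voids, since a missed void after waking can lose a disproportionate share of the day's cortisol.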